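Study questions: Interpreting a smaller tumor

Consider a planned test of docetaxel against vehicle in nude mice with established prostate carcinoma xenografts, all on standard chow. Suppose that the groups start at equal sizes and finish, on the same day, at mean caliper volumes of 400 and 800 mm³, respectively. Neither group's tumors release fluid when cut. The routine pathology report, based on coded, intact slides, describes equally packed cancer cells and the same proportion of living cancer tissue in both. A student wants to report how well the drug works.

Question 1. What would a hurried verdict of "volume cannot be trusted" get wrong?

It would throw away a sound result. Size does miss a response in established FaDu carcinomas in nude mice fed fish oil. There, the ACOX1 inhibitor 10,12-tricosadiynoic acid lowers the number of non-necrotic cancer cells in sections while calipers detect no change. Those tumors are wet, less cellular and easily torn. Fluid and dead tissue might preserve their bulk, or noisy calipers and sectioning artifacts might account for the disagreement. Omega-3-rich diets and wet, cystic or very necrotic tumors are therefore reasons to examine sections before judging a drug.

Question 2. Which fact decides the endpoint for these prostate tumors?

The two groups have the same tissue composition. They match in fluid content, cancer cell density and viable fraction, which is the share of tissue area occupied by living cancer. A cubic millimeter of treated tumor thus represents about as much cancer as a cubic millimeter of control tumor. The slides were intact and coded, so that reading does not depend on torn tissue or on a scorer's expectations. Whatever explains the FaDu mismatch, size is a fair measure here.

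Question 3. How should the student complete the analysis?

She should use the ordinary volume analysis. First, she calculates every tumor's volume with the same formula, such as length × width² / 2. Next, she plots each group's growth over time, treating each mouse as one experimental unit. She then applies her planned statistical comparison and calculates a confidence interval from the individual values. Finally, she divides the treated mean by the control mean. With the supposed figures, 400 / 800 = 0.5, so treated tumors finish at half the control volume.

She should report that ratio and its interval as the efficacy result, with no additional staining.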